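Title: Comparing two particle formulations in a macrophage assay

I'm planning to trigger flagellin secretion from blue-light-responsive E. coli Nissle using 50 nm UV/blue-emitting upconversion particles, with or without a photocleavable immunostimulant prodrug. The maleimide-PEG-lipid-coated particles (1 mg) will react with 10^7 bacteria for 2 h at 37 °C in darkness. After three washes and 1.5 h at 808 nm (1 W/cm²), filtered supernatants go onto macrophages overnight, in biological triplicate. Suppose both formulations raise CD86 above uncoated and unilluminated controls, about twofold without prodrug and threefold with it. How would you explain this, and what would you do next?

The likely explanation is that both light-driven functions work. Upconverted blue light triggers bacterial secretion in both formulations, giving the twofold CD86 rise, and UV cleavage of the prodrug supplies the additional stimulation.

Could coupling or illumination harm the bacteria enough to distort this comparison? Water absorbs weakly at 808 nm, and upconversion turns only a small fraction of the beam into UV. More importantly, both formulations undergo the same coupling, washes and exposure, so any resulting stress is shared. Slower growth would also reduce secretion, which would not explain the stronger response with prodrug.

Next, I would measure flagellin and released drug in the supernatants, expecting similar flagellin from both formulations and free drug from only one. A coated, illuminated strain lacking the flagellin construct would show how much of the shared rise belongs to that protein. Then add the measured concentration of free drug to the prodrug-free supernatant. If CD86 rises from twofold to about threefold, drug release accounts for the difference.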